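When a blank generates its own signal, the real effect gets undercounted. My reading offers bacteria engineered to catch non-infectious virus particles by their envelope protein. Particles lacking that protein seem an ideal blank, but can be stickier in a nonspecific way, probably through surface sugars. Subtracting them makes capture look poorer than it is.

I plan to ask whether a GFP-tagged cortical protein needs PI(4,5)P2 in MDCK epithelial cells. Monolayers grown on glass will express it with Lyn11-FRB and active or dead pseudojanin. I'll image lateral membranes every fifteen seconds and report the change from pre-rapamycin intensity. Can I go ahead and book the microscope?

My blank is also a construction whose neutrality I haven't tested. Removing envelope leaves the rest of the particle, and removing catalysis leaves the anchor. Lyn11-FRB can itself lessen one protein's membrane localization in COS-7 cells, for unknown reasons. In MDCK that is only a suspicion, but it would shrink the releasable pool in both groups, invisibly after normalization, and could suggest that the lipid is irrelevant.

With no mechanism to block, I need cells lacking the anchor. The first session will compare unnormalized membrane/(membrane + cytosol) intensity for protein alone, protein with anchor and the full system, at matched expression. Should acute depletion do little, I'll try about 14 hours of anchor-free, constitutive 5-phosphatase IV beside inactive enzyme, verifying depletion with a reporter in separate wells.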